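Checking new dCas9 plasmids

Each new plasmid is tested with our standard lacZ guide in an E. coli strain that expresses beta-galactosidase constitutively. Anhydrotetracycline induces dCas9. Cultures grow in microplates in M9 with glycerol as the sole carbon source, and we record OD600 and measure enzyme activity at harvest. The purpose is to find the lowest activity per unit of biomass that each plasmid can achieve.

1. Check whether growth depends on the target. When a gene is needed to use the only carbon source, induction during lag may favor weakly repressed cells, and waiting for early exponential growth can work better. Glycerol use does not require LacZ, so that concern does not apply here.
2. Dilute an uninduced exponential preculture into medium already containing anhydrotetracycline. Induction at inoculation gives the most time for existing enzyme to dilute.
3. Start dilute enough to allow at least seven doublings before harvest. Beta-galactosidase is very stable, and carryover can make good repression look poor.
4. Include uninduced wells and an induced non-targeting strain. These reveal leaky repression and define full activity.
5. Check that the induced strains grow at similar rates. Losing LacZ should not slow growth in this medium, so a defect suggests toxicity or an off-target effect.
6. Harvest at matching densities in exponential phase, because activity can vary with growth stage. Divide activity by blank-corrected OD and report it as a fraction of the non-targeting value.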